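Does agreement at the end mean agreement all along? In mixed blood cultures, low oxygen weakens natural killer cells' interferon output around day three. After a week the difference reverses, probably because control cells divide and produce less, yet killing remains impaired. A difference can disappear from one measurement while harm persists.

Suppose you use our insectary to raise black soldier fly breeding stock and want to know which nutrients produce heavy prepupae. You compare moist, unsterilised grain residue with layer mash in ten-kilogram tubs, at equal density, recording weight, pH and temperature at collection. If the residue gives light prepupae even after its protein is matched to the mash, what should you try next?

Before trying another supplement, consider that collection day is your equivalent of the week-old culture. The residue may have overheated and cooled, while the mash, like those changing controls, warmed later. Any setback could outlast the heat, sending you after a deficiency that isn't there. Indigestible fibre also remains possible, and heat's effect on weight is not yet established.

Tubs in our shared room can differ by more than 20 °C mid-run despite similar final readings. Repeat the comparison, recording each core temperature at least daily from setup. If the residue runs hot, rear both diets with and without cooling, holding ration, moisture and density constant. Confirm that the cooled curves match. If heat contributes, the weight gap should shrink.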